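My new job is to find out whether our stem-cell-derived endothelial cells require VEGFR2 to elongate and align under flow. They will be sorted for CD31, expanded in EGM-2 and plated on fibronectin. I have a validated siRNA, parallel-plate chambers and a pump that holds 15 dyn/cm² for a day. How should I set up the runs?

Nothing specifies what goes through the pump, so I'd be likely to inherit that condition from routine culture. But a loss-of-function test reports what cells need in the circumstances provided, and an unexamined default can determine the verdict. My default would be EBM-2, the base of EGM-2. Normal alignment after knockdown might then persuade me that these cells ignore VEGFR2, or even that they are immature.

Yet HUVECs give that very result in EBM-2 with 2% serum, despite phosphorylating the receptor under shear. In M199, supplemented or not, the same knockdown impairs their alignment and elongation. The reason is unknown, the evidence is from one group, and I can only suspect that it extends to our cells.

So I'll begin with a pilot crossing control and VEGFR2 siRNA with both bases, each at 2% serum, matching differentiation batch and shear. The medium change will come four hours before flow. Tie-2 knockdown is my candidate positive control, since HUVECs need Tie-2 in both. I'll summarize shape and orientation per channel, and test whether the knockdown effect differs between media before committing to either.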